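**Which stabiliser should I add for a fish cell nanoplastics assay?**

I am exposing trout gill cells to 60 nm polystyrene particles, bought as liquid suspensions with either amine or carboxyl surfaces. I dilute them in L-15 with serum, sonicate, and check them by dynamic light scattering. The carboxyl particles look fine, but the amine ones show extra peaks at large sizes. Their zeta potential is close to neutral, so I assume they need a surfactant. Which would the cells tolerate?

**Best answer:** You may not need one. Have you measured a tube that never went into the sonicator? Sonication can itself clump amine polystyrene in medium with serum, even while the carboxyl version comes through well. A neutral zeta potential does not settle the question, because vortexed beads can lose their charge and still be mostly separate at first.

Check your stock in water. A polydispersity index (PDI) under about 0.08 means there is little to break apart. Then make one dilution in your complete L-15 and divide it between two tubes. Give one only a vortex and the other your usual sonication, and read both straight away, along with particle-free medium.

If the extra peaks appear only after sonication, drop that step. You want one main peak near the particle size and a PDI around 0.2 or less. If both tubes look bad, look into the medium, concentration and stock.

Dose promptly and measure again when the exposure ends, as slower clustering can still occur. Evidence for this effect comes from conditions unlike yours, so let your own tubes decide.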